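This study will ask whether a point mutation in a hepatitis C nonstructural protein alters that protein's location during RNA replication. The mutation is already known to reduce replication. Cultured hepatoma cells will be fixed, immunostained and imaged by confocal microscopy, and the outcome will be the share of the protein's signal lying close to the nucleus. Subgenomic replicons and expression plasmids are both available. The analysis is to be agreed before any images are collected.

The primary comparison will be between the test mutant and equally impaired, unrelated mutants in replicating cells, with wild type alongside. A comparison with wild type alone would confound the mutation with reduced replication and protein. Plasmids alone would not resolve this, because some NS5A mutants cluster under plasmid expression but not in replicons.

1. We will select two controls with known RNA replication defects. Both will lie outside the region of the test mutation, since nearby substitutions can share a phenotype.
2. We will measure replicon RNA and viral protein in parallel wells at the imaging time. A control that does not match the test mutant on both will be replaced before scoring begins.
3. All samples will be stained together and imaged at fixed settings. Positive cells will be chosen at random, and file names will be coded.
4. Abundance will be each cell's total background-subtracted viral signal. Position will be the signal within a ring of fixed width around the nucleus, divided by that total. The two will be reported separately.
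5. Position will be compared among cells of similar abundance, and summarized for each independent repeat.
6. A shift confined to the test mutant will mean that low replication is not a sufficient explanation. It must hold against both controls and across repeats.
7. A shift shared by a control will leave specificity unresolved. We will then add another control and examine plasmid expression beside wild type.

Published outcomes differ between laboratories and expression systems, and a pattern seen with one isolate in Huh7 cells may not carry over to ours. We will therefore establish the controls' behavior ourselves, and check both normal and abnormal plasmid patterns against the replicons.

We will report mutation-specific mislocalization during replication only if the test mutant shifts in replicating cells while its matched controls do not.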